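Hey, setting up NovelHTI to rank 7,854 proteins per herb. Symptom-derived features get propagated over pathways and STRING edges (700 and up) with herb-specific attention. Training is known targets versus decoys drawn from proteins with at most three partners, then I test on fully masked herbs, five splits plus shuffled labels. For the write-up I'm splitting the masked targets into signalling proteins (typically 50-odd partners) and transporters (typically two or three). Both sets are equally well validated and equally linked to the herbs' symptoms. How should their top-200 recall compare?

The detail I'd look at is your decoy rule. Every negative has at most three partners, while the positives include well-connected proteins, so any training protein with four or more partners is a target. Propagation over STRING generally lets the model sense connectivity, giving it an easy shortcut that herb-specific attention has no reason to discard.

This is likely to be a large effect. Signalling proteins with 50 partners resemble only positives, whereas transporters with two or three resemble your decoys. The top 200 covers only about 2.5% of the proteins, so well-connected candidates can easily fill it. Equal symptom relevance won't undo that. Masking herbs leaves protein degree intact, and shuffling labels destroys the degree association, so both checks can look reassuring.

Expect much higher top-200 recall for signalling proteins, with transporter recall low and possibly near zero. That gap would largely reflect your sampling, so don't present it as evidence that symptoms predict signalling targets better. Retrain with decoys matched to positives by degree, compare against a degree-only ranking, and report recall within degree bins. Some gap may remain because sparsely connected proteins receive less propagated information.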